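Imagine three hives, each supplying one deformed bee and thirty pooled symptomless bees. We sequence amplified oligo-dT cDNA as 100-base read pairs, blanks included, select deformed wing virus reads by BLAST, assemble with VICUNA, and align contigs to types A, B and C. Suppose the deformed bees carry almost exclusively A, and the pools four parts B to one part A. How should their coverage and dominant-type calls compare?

We expect each variant to contribute reads roughly in proportion to its abundance. Both are polyadenylated, so any bias towards the 3′ end from oligo-dT priming should affect them similarly. We might wonder whether assembly could blend the variants and give us the wrong winner. However, A and B differ at roughly 16% of positions, so a typical 100-base read carries well over ten distinguishing bases, ample to separate them. Even where a conserved stretch collapsed into one contig, its consensus would follow the fourfold majority. Assembly could blur the exact proportion, but is very unlikely to reverse it.

In the deformed bees, we should therefore see deep coverage across A and little or none on B. In the pools, we should see coverage across both, with B roughly four times as deep, or about 80% of assigned reads. Type C and the blanks should show essentially nothing. For all three hives, we would call the deformed bee A-dominant and the symptomless pool B-dominant.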